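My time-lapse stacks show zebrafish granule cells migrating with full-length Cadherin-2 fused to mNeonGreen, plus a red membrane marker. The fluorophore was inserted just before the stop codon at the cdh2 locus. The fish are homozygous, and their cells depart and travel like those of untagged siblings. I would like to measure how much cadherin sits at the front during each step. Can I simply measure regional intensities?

Your tag sits in the endogenous gene, so there is no added cadherin supply. A reporter lacking both EC2–EC4 and the tail is called for when overexpression adds adhesion or surplus catenin-binding tails that can stall migration. Neither applies here, and your cells move normally, so go ahead with the full-length fusion.

Subtract background, outline each cell using the red channel, and split it into front, middle and rear thirds. Divide each third's intensity by the cell total, and summarize resting and elongating phases separately.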